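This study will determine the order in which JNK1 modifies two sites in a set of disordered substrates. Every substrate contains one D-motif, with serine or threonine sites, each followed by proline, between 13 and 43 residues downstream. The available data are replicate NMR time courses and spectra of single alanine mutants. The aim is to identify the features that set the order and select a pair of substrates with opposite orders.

Acceptor identity and flanking sequence will be the primary explanatory variables. Serine is expected to outpace threonine unless the flanks override it. Distance is expected to contribute little here, and ranking sites by proximity could mistake sequence effects for tethering.

Peaks will be assigned from the alanine mutants and occupancies fitted to p(t) = 1 − exp(−kt). We will verify near-completion and assess independence from lags and mutant rates. Each construct will receive its own r = k_fast/k_slow, with separation reported as late-site occupancy at 90% early-site occupancy, 1 − 0.1^(1/r).

The reversal pair will share matched flanks and differ only by exchanged acceptors. If the order persists, we will recheck the flanks or transfer acceptors with their flanks. Upstream placement will be avoided because it strongly suppresses phosphorylation.

Support for these expectations is largely limited to one scaffold, and laboratories disagree. The analyst should therefore test them by separately exchanging segments, shifting the D-motif and exchanging acceptors, then recording which change alters the order.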